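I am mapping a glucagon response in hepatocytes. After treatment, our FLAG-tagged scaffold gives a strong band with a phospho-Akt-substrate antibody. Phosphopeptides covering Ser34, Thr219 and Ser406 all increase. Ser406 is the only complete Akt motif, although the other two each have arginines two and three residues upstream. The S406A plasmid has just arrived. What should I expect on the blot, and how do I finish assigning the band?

Expect S406A to keep an inducible band, possibly a weaker one. This kind of antibody can recognize sites without the −5 arginine, which makes Ser34 and Thr219 plausible contributors. Motif fit cannot tell you how much will remain, and the supporting evidence is limited, so measure it.

Check your peptide map for gaps, then make the other singles, the doubles and the triple mutant. Run them beside wild type with and without glucagon. Divide phospho-signal by recovered FLAG signal, subtract basal from stimulated, and express each difference as a fraction of the wild-type difference.

Look for the combination that brings induction to background, and verify that it still binds the scaffold's usual partners. Restoring one site at a time will show which ones the antibody detects.

A surviving S406A band would not rule out phosphorylation of Ser406. Confirm each site on endogenous scaffold with a site-specific antibody validated against its mutant. Before naming the kinase, test PKA and Akt inhibitors with known substrates as controls.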